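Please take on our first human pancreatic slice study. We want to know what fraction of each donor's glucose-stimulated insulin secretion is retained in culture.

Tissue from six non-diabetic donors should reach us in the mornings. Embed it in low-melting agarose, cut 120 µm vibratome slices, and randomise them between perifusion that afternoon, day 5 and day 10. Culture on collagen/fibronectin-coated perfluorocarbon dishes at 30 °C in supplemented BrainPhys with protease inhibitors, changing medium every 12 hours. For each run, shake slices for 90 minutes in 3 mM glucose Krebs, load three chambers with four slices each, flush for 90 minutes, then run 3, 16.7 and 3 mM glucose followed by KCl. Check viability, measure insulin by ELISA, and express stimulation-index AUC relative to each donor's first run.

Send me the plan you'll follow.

Picture what a beta cell has been through by the first afternoon. It has lost its blood supply, travelled cold, been set in warm agarose and had a blade pass nearby, releasing enzymes from neighbouring acini. Damaged cells may still be leaking insulin while intact ones restore their ATP and ion gradients. We would be defining that condition as full function.

The three hours of shaking and flushing should clear insulin already spilled, but may not complete recovery. Continued leakage raises basal output, while stressed metabolism blunts the glucose response, and both lower the stimulation index. By day 5, the injured cells have largely recovered or died. As a rough illustration, basal and stimulated outputs of 2 and 8 give an index of four, while later outputs of 0.5 and 4 give eight. We would report a doubling although secretion above basal had fallen by about 40%. Viability staining and KCl would not repair that comparison.

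Culture itself worries me less. Thin slices on perfluorocarbon should receive enough oxygen, and inhibitors with twice-daily medium changes limit self-digestion. Living at 30 °C slows secretion, but the long flush at normal perifusion temperature allows rewarming and washes out the medium. Islet numbers vary between slices, although randomising and using twelve per run should soften that.

I will follow your slicing, culture and perifusion schedule with two changes. First, we will allocate twelve more slices per donor to a run after roughly 24 hours of recovery and specify that as the reference, reporting the afternoon comparison alongside it so any overnight loss stays visible. Second, we will calculate retention from insulin AUC above basal, per islet area imaged at allocation, with basal output and stimulation index shown separately. I am unsure how large the recovery effect will be, but fairly confident that relying on the afternoon index alone risks overstating how much secretion is retained.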